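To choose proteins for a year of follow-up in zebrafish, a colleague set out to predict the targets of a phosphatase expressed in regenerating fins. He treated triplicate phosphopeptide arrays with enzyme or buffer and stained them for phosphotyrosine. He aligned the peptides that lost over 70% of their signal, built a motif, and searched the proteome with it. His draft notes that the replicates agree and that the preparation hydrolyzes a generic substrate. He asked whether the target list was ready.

The list should wait, because the motif may describe something other than catalysis. Enzyme that stays bound can block the antibody, and a contaminant can alter peptides. Both can favor particular sequences on every replicate, even when the preparation is active.

First, he should run buffer, enzyme and an equal concentration of catalytic mutant together, scoring loss as 1 − (treated signal / buffer signal). Shared hits need investigation before any are discarded, since cysteine mutants can trap real substrates.

Next, he should probe treated slides with an antibody against the phosphatase. Other treated slides and their buffer partners should go through 6 M and then 3 M urea, 20 minutes each, and water washes before phosphotyrosine staining. Spots that recover were masked.

Most importantly, he should test soluble top hits, a random non-hit and a known substrate, quenching timed samples with 1% trifluoroacetic acid and measuring both peptide forms by HPLC. The hits should give product and the non-hit should not. He can then rebuild the motif from supported hits and repeat his search.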